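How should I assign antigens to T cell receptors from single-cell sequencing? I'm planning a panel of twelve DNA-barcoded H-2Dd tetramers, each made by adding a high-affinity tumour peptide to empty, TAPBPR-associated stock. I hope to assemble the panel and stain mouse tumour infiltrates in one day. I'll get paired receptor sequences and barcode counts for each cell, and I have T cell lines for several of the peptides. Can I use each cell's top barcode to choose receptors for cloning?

Only if each barcode still represents its intended peptide, and that calls for changing your schedule.

An hour of loading leaves TAPBPR on H-2Dd tetramers despite exhaustive washing. Half-maximal staining then needs two to three times as much reagent as after overnight loading. This rests on one peptide, so check all twelve. Also, on human HLA-A*02:01 tetramers, leftover TAPBPR swaps bound peptide for free peptide. If that happened in your pool, you could assign receptors to the wrong antigens.

1. Attach the barcodes, then load overnight at 4 °C with a tenfold molar excess of peptide. This is what lets the chaperone wash off.
2. Block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. Wash each specificity separately with 1,000 volumes of PBS on a 100 kDa spin filter.
4. Run the retained material on SDS-PAGE beside a no-peptide control. The TAPBPR band must be gone. Otherwise, hold that reagent back and check washing and peptide binding.
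5. Since the gel shows loading only indirectly, titrate on your cognate lines beside refolded and irrelevant-peptide tetramers. Expect even overnight preparations to need nearly triple the refolded concentration for half-maximal staining.
6. Offer a washed sample a different high-affinity peptide, and confirm that it doesn't stain T cells specific for that peptide. A clean gel can't replace this, because TAPBPR acts catalytically and binds loaded H-2Dd.

If exchange persists, you could try H-2Dd M228T, which binds TAPBPR when empty but not when loaded. Its benefit in tetramers isn't established.

To shorten future preparations, split a batch between the shorter time and overnight, and wash both alike. Switch only if the band disappears and the titrations match.

For this panel, load overnight, and pool for sequencing only when you detect neither TAPBPR nor exchange.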